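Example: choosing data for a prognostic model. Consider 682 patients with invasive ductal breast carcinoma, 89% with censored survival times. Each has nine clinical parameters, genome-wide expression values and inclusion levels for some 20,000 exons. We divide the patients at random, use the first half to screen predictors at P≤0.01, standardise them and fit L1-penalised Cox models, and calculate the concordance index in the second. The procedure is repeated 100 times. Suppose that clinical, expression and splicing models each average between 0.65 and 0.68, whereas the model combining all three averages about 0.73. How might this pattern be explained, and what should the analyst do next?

The information behind the final number comes from about 75 deaths, leaving roughly 37 in each half. Screening 20,000 exons at P≤0.01 will pass around 200 by chance, and some will survive the L1 penalty, so the combined model could certainly fit noise. However, screening, scaling and fitting all use the training half. Chance associations are left behind when the model meets the other patients, where they tend to lower concordance. Extra variables could inflate the score only if test outcomes leaked into model building, and no described step allows that.

At the scoring step, censoring discards many patient pairs, so a single split's concordance is uncertain by roughly 0.05. Averaging 100 splits removes most of the luck of partitioning, but reuses the same deaths. The gain of 0.05 to 0.08 is therefore credible, although less precise than treating the splits as independent would suggest.

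The likeliest explanation is that the data types carry partly complementary prognostic information. Clinical variables capture features such as disease extent, while expression and splicing offer different, noisy views of tumour biology. Similar individual scores do not imply that the models rank the same patients correctly.

The analyst should carry the combined model forward and compare it, on identical splits, with each two-source model, especially clinical plus expression, to learn whether splicing adds anything itself. The chosen model should then be refitted on all 682 patients and tested for discrimination and calibration in an independent cohort.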